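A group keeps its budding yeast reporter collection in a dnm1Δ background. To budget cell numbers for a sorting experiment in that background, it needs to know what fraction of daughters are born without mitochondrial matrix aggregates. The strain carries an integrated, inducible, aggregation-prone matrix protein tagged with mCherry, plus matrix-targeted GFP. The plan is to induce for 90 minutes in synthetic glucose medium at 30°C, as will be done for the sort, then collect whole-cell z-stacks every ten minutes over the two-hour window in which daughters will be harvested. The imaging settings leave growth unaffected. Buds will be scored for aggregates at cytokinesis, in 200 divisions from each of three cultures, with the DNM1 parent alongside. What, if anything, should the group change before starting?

The number wanted is a practical one, namely how many daughters will be born free of aggregates in this strain under the conditions of the sort. So we should ask whether anything makes the imaged cells a poor guide to the sorted ones.

The deletion catches the eye first. Without Dnm1, mitochondria form interconnected nets, which could change how aggregates move and which cell inherits them. That would matter if the group wanted to describe normal yeast. But the sort will use dnm1Δ cells, so any such effect belongs in the estimate. The parent is a useful comparison, while the budget should come from the mutant alone.

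Next comes the medium. Glucose represses respiration and changes mitochondrial form, but the sort uses it too. It would also repress a native galactose promoter, though nothing here says that is the induction system, and a failure to induce would be obvious in the first images. The induction time, temperature and harvest window all match.

The fluorescent proteins could also have effects. The mCherry tag may influence aggregation, and matrix GFP adds to the import load, but both are part of the strain being sorted. Because mCherry matures slowly, very new or tiny aggregates may be missed, so the result means free of detectable aggregates. That is a reasonable definition for a fluorescence sort.

Could the imaging misclassify buds? Whole-cell stacks should catch aggregates outside the middle plane, and the illumination leaves growth unaffected. An aggregate might cross the neck between frames, but ten minutes is short relative to the cell cycle, and scoring at cytokinesis avoids calling a bud clean long before inheritance is finished. Six hundred divisions give a sampling uncertainty of about four percentage points either way at worst, and three cultures will expose additional variation between preparations.

I would change nothing and start the experiment. When budgeting, use the lower end of the range across the three dnm1Δ cultures, with the usual allowance for sorting losses. I am fairly sure this will give a number good enough for planning the sort.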